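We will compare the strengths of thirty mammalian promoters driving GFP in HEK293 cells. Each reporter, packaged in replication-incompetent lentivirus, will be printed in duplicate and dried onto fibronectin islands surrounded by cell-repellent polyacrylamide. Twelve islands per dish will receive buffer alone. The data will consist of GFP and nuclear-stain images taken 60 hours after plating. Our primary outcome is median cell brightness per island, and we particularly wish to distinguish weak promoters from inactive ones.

The primary analysis will include only dishes seeded without a prior rinse, rested for 30 minutes at room temperature and incubated in their original medium. Washing before seeding or after attachment may redistribute vector that otherwise stays largely in place, so an inactive promoter could appear active. For each dish, we will report contamination as GFP-positive cells divided by total cells on buffer-only islands. Because evidence for this handling is thin, we may also run rinsed dishes from the same printing, adopting a rinse only if it lowers that fraction.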